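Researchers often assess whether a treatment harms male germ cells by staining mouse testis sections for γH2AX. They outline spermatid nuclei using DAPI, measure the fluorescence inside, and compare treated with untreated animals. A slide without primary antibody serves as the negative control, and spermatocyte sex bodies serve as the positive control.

**What besides treatment damage could contribute signal?**

Elongating spermatids naturally contain γH2AX. The antibody may also recognize the adjacent acrosome, although this is unproven and observations in round spermatids differ among laboratories.

**Would the controls reveal acrosomal binding?**

They would not. Omitting the antibody abolishes all its binding, and sex bodies confirm only target recognition.

**What should you do?**

Add an acrosome marker and examine confocal slices at each stage. Where the signals coincide, exclude the acrosome plus a blur margin. Otherwise, retain the complete nucleus. Always compare equivalent developmental steps.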